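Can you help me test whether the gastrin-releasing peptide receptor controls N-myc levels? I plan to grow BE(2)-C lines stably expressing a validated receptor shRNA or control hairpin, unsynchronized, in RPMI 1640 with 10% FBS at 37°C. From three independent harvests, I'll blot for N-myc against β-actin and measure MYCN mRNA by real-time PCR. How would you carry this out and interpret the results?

The comparison assumes that the lines differ only in receptor signalling. Hairpin expression, selection and medium are shared, but growth rate may not be. A slower knockdown line could be harvested at a different density or cell-cycle distribution, and that would not cancel. However, BE(2)-C cells express amplified MYCN strongly throughout the cycle. As a rough illustration, moving 20% of cells between phases differing twofold in N-myc changes the average by only about 15%. Synchronization is therefore unnecessary for interpreting a large change.

Normalization also assumes stable references, although receptor loss could alter actin or overall RNA content. Actin would have to double relative to total protein to mimic a halving of N-myc, which is unlikely and would be evident against a total-protein stain.

In practice, early-passage pools should be seeded to reach about 70% confluence together, fed at the same interval before harvest, and lysed promptly with protease inhibitors because N-myc turns over quickly. Each harvest should provide confirmation of knockdown, an N-myc blot within the linear range, and DNase-treated RNA for PCR with exon-junction primers, two stable reference genes and no-RT controls.

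The plan can then be read directly. Lower protein and mRNA indicate that the receptor supports MYCN transcription or transcript stability. Lower protein with unchanged mRNA points to translation or protein stability, which a cycloheximide chase can separate. An increase suggests negative regulation, and no change means no detectable control at that depth of knockdown. A second hairpin or rescue would secure attribution to the receptor, whose effect may be indirect.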